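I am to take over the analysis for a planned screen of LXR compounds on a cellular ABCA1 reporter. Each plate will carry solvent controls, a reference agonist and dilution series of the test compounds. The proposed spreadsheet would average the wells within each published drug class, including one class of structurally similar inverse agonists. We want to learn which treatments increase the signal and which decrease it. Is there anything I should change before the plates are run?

What catches my eye is that the averaging comes before anyone checks direction. Close analogues can oppose each other. In CCF-STTG1 cells the "inverse agonist" BE1218 lifts ABCA1 reporter output partway, while GSK2033 and SR9238 drop it beneath vehicle, so a class mean could hide both effects. I'll keep compounds separate, use T0901317 as the reference, and calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle) for each curve. Any data on SRC1 recruitment to LXRβ will serve as corroboration. I'll form the groups afterward, according to which side of zero each compound falls on in our conditions.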